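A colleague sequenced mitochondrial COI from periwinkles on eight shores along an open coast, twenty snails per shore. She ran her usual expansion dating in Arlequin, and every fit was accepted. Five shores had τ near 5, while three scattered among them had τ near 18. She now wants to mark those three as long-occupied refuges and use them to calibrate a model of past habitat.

The τ values form two groups among intermingled shores. Every shore might share two mismatch peaks, with the single-expansion model following whichever dominates locally and passing anyway. A high τ therefore does not establish a refuge. Before calibrating anything, she should overlay each shore's observed and fitted curves, plot the pooled distribution, and see whether both peaks recur within shores. If so, she should simulate one expansion and two successive ones. Should a shared history reproduce the scatter, these dates give no reason to single out those three shores.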